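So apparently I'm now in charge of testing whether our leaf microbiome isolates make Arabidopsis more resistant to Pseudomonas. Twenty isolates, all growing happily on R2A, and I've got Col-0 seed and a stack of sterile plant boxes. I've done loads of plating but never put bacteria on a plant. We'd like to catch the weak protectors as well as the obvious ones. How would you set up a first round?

I'd colonise sterile seedlings with one isolate at a time, challenge with a low dose of DC3000, and count the pathogen, since symptoms alone miss weak protectors. Start with a controls-only pilot to find a dose that gives consistent disease without flattening everything.

1. Surface-sterilise the seed, stratify for three days at 4°C, and grow four to six plants per box on half-strength MS agar at 22°C with 10-hour days. Omit sucrose, which encourages bacterial overgrowth.
2. At about 10 days, suspend fresh R2A growth in 10 mM MgCl2 at OD600 0.02 and pipette roughly 10 µl over each plant's leaves.
3. A week later, spray evenly with DC3000 or apply droplets. Try OD600 0.0001, 0.001 and 0.01 in the pilot, as humid boxes make seedlings very susceptible. Plate the inoculum each time.
4. Include buffer-only plants, pathogen-only plants and, if available, a known protector such as Sphingomonas melonis Fr1. Keep an unchallenged box per isolate to spot harmful ones.
5. Use four challenged boxes per isolate, spread over independent runs, with extra pathogen-only boxes in every run. The box is your replicate, so randomise positions and average the plants within it.
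6. Three or four days after challenge, weigh and grind two or three shoots per box, then plate dilutions on King's B with 50 µg/ml rifampicin. Check beforehand that your isolates don't grow on it. Score the remaining plants blind at 7 and 14 days.

Plate some unchallenged shoots on R2A too, so you can tell poor colonisers from poor protectors. If you have luminescent DC3000 and an imager, they will save a lot of plating.

Rank isolates by the drop in log CFU per gram against the same run's controls. Carry forward anything consistently about 0.3 log lower, even if not significant, and retest with eight or more boxes. Protection could be competition or plant immunity, which you can separate later with immune mutants.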